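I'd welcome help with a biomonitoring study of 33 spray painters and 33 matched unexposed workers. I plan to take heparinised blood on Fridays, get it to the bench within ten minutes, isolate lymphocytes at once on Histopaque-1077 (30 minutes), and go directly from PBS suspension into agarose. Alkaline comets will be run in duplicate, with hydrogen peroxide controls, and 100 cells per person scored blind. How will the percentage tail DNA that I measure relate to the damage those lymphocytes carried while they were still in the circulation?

In the alkaline comet assay, strand breaks and alkali-labile sites relax DNA loops and let them migrate, so percentage tail DNA reflects the lesions present at lysis. Dying cells also fragment their DNA, which raises the question of whether tails could come from cell death. That would require a substantial dead fraction, but lymphocytes isolated straight from fresh blood are typically around 95% viable or better. Dying cells are cleared quickly from the circulation, dead ones tend to sink through the gradient, and roughly an hour of handling leaves little time for new apoptotic fragmentation. Both groups also share any small handling effect.

Your percentage tail DNA should therefore be a good index of the damage those lymphocytes carried in the circulation, representing the balance of damage and repair at the end of the working week. It is a relative measure whose scale depends on your electrophoresis conditions. Summarise each person's 100 cells as one value and compare the matched groups. Higher values in painters would indicate more DNA damage in vivo.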